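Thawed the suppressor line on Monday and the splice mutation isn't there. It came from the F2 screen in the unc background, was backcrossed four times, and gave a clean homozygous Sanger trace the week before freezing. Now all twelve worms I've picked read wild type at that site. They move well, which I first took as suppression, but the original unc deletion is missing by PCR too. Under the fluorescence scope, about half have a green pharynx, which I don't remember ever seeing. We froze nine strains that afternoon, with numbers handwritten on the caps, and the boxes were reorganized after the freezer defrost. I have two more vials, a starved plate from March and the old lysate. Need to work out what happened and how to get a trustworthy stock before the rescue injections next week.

I almost certainly thawed a different strain, through a misread cap or the box reshuffle. Reversion wouldn't remove both mutations, and the green pharynx suggests another line's array or balancer.

1. Today I'll chunk the March plate onto fresh food, since dauers often survive for months, and thaw one vial, keeping the last in reserve.
2. I'll single twelve worms per source, let them lay, then genotype both loci alongside the old lysate and N2. I want nonfluorescent, suppressed double homozygotes.
3. I'll check which of the nine strains carried GFP, because mine may be in its slot.
4. I'll expand a verified line for injections, refreeze with printed labels and test thaw.

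If everything fails, I'll screen the other eight strains by deletion PCR, then postpone injections and recover an earlier backcross or rebuild by CRISPR.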